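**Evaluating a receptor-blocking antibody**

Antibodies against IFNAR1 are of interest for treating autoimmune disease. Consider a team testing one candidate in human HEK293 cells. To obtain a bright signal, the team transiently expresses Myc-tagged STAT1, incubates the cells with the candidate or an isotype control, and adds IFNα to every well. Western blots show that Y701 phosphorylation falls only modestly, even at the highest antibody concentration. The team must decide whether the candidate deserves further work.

A receptor-blocking antibody can remove only the signal that depends on its receptor. When STAT1 is transiently expressed at high levels, some Y701 phosphorylation may arise without IFNAR1. This sets a floor beneath the inhibition curve, so that complete blockade can appear partial. Isolating the tagged protein leaves that floor in place.

The effect is not universal. It can occur in mouse fibroblasts, whereas tagged STAT1 can faithfully follow interferon signaling in human U3A and Huh-7 cells. Support for it is limited and mostly qualitative, and the differences between laboratories remain unexplained. Each system therefore needs its own pilot.

First, and most importantly, repeat the antibody titration on untransfected cells and read endogenous STAT1. Include IFNAR1-knockout cells to show what complete loss of receptor function looks like.

Second, if the tag is indispensable, reduce its expression toward the endogenous level with less DNA or a weak stable or inducible system. No safe threshold is known and the remedy has not been validated, so accept a level only when knockouts give little signal and parental cells respond clearly.

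Third, prepare resting and IFNα-treated samples of both genotypes, with untransfected and empty-vector cultures in parallel.

Fourth, quantify tagged and endogenous bands separately in whole lysate wherever the gel resolves them. Endogenous STAT1 within a transfected culture may itself be phosphorylated and cannot replace the untransfected control.

Fifth, calculate R = phospho-Y701/total STAT1 for each lane, and then fold induction = R(treated)/R(resting) at each antibody concentration. An effective blocker brings induction down toward one, the value expected of the knockout.

Finally, identify the likely source of any baseline. Secreted interferon is suggested by a signal that empty vector provokes and receptor deletion abolishes. Overexpression is suggested by a signal that tracks STAT1 dose and withstands receptor deletion. The latter should never be counted against the antibody.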